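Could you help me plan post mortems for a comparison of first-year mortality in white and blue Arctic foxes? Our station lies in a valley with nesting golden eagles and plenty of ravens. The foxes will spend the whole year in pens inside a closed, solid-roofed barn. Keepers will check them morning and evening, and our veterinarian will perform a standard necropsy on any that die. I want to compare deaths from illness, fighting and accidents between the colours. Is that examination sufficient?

Yes, the standard necropsy suits this study. Extra care over eagles is needed when Arctic foxes live in enclosures open to the sky. There, some eagle kills have neck and shoulder punctures without skull wounds, and some have feathers in the mouth, so the examiner skins those areas and follows up any feathers as a lead. Your foxes will be inside a closed barn throughout, where eagles cannot reach them, so there is no eagle kill to overlook.

Have the keepers record the animal's identity, colour, pen and time of discovery, then refrigerate the body and send it to the veterinarian promptly. She should carry out her usual external and internal examination, take samples as the findings indicate, and read any injuries alongside the pen records. Agree on the definitions of illness, fighting and accident beforehand, and keep a category for unexplained deaths.

Compare deaths in each category against the number of foxes of each colour, allowing for shared litters and pens. Go ahead with the necropsy protocol as you have it.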